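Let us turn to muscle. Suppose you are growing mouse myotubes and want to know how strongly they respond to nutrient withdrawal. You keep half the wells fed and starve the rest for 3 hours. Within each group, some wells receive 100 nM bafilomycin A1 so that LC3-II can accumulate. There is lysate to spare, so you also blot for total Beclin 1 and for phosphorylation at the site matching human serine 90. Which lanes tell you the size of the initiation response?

Choose the two without drug. Divide phosphorylated by total Beclin 1 in each, then divide the starved value by the fed value. We think of bafilomycin as acting at the end of the pathway, but this ordinary dose can switch on S90 phosphorylation in well-fed cells. Put that lane in your denominator and the response shrinks. N-acetylcysteine prevents the rise, pointing to reactive oxygen species. Now, the evidence is thin and comes from human cells, so check your myotubes by comparing fed wells with and without bafilomycin, then repeating that pair with the antioxidant.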